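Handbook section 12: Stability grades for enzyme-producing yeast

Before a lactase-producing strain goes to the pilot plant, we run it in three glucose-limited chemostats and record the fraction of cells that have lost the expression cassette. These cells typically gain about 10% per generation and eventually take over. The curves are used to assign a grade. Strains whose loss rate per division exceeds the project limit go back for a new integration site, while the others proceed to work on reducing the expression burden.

A quick Wright–Fisher fit could send an acceptable strain back for rebuilding. At this advantage, it overestimates the loss rate in a chemostat roughly three- to fivefold, even with matched effective population size. The fit looks good and s agrees with competitions, because the rate can absorb timing errors.

1. Model the vessel explicitly, since this matters most to the grade. For producers, nonproducers and other beneficial mutants, use gᵢ = rᵢS/(S + k), dxᵢ/dt = xᵢ(gᵢ − D) and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Here g is growth rate, r its maximum, x cell density, S and S₀ vessel and feed glucose, k the half-saturation constant, D dilution rate and Y yield. Generations last ln(2)/D, and s = ln(2) × (r_nonproducer/r_producer − 1).

2. Draw Poisson divisions, washouts and mutations in short steps from inoculation. Count generations as the run log does, so that the clocks agree.

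3. Train a spline-flow posterior estimator on 10,000–100,000 simulations from broad log-uniform priors. Repeat independently to detect unstable training.

4. Fit vessels separately to expose disagreement. Keep only the first sweep if later reversals spoil the early fit. Vary the competitors' rate and effect, since both are assumptions.

5. Before using any Wright–Fisher number, fit both models to chemostat simulations with known parameters near your estimates. Record estimated-to-true rate ratios and interval coverage. Testing a model on its own simulations conceals the bias.

6. Grade on the chemostat rate, or the Wright–Fisher rate divided by your measured ratio. If neither is obtainable and s is near 0.1, divide the estimate by four, its lower limit by five and its upper limit by three, and mark the result approximate and provisional.

Those divisors have narrow support, so recalibrate for other advantages or culture conditions. Chemostat estimates also lack direct confirmation, which matters for borderline grades.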